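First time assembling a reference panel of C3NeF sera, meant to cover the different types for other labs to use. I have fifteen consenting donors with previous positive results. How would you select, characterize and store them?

I would retest all fifteen on a small fresh sample before taking large donations, because NeF activity can disappear. Aim for six to eight donors covering properdin-independent, properdin-dependent and properdin-inhibited activity, ideally with a strong and a weak example of each, and add two healthy negatives. The inhibited type stabilizes in serum only when properdin is blocked or removed, so test everyone that way too, including apparent negatives and healthy donors. Keep donors separate. Avoid those on complement inhibitors or recently given plasma, IVIG or rituximab, and check that consent covers distribution and infection screening.

Confirm activity in protein G-purified IgG, comparing the strength of convertase stabilization with and without properdin. Assign types by function, supported by a properdin titration of binding, since inhibited antibodies can stay ELISA-positive with properdin and look independent. Add a second method, such as C3 conversion by immunofixation, and C5 convertase stabilization if available. Record C3, C5 and plasma sC5b-9, and test for C4NeF, paraproteins and antibodies to factor H, factor B and C3b. Have two other laboratories type coded aliquots, since methods often disagree, and label mixed patterns as such.

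Collect about 50 mL of blood where clinically appropriate, plus an EDTA tube. Clot for an hour at room temperature, spin cold and freeze promptly at −80 °C in 100 to 200 µL single-use aliquots, split between two freezers. Ship on dry ice with method-specific results.

Check stability after shipping, at six months and then annually. Reserve plenty of one strong serum as a calibrator with assigned arbitrary units, so replacement donations can be compared with the originals.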